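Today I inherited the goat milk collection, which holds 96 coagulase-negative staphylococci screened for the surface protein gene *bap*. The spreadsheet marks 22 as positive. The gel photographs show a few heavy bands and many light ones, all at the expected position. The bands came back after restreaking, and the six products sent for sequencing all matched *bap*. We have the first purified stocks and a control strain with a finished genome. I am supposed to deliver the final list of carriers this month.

If I simply copied out those 22 names, I could be listing many isolates whose genomes lack the gene. Endpoint PCR can make a band from template a thousand to millions of times scarcer than it is in a carrier. The Sanger reads tell me what was amplified, but they cannot tell me whose DNA it was. I am tempted to trust the restreaking, yet trace signals can outlast five single-colony passages. What I need is evidence of about one or more copies per genome.

First, I will extract DNA from early purified cultures of all 22, including those with heavy bands, since gel brightness is a poor measure of quantity.

Next, I will run replicate qPCRs for *bap* and single-copy *tuf* on equal amounts of DNA, alongside our verified carrier, a noncarrier, and an extraction blank. I will inspect the melting curves. A dilution series for each assay will give me the slope of Cq against log10 template, and hence E = 10^(−1/slope).

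Taking each ΔCq as carrier minus isolate, I will compute R = E_bap^ΔCq_bap / E_tuf^ΔCq_tuf and look for clusters in log R. Chromosomal carriers should sit within roughly twofold of the control. Anything around 0.001 or lower, about ten or more cycles late, goes down as a trace signal. An intermediate value means I must test several individual colonies for a mixture or gene loss.

Then I will follow R through about five passages. Stable carriers should stay level, while traces should wander far below them or disappear.

Finally, because these cutoffs are unvalidated, I will get genomes for representatives of each cluster and any doubtful isolates. I want recognizable flanks and depth at least comparable to the chromosome's. I will search raw reads in case assembly dropped a plasmid.

I will leave the source of any traces open, since abundance cannot separate extracellular DNA, rare carrier cells, and laboratory contamination.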